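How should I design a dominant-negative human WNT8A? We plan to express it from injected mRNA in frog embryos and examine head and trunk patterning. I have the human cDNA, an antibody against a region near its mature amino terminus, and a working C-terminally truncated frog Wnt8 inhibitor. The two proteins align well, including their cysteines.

Best answer: You are adapting a fragment from one species to another, and good alignment doesn't ensure that corresponding fragments behave alike. Human WNT11 cut at the frog inhibitor's endpoint accumulates poorly, probably from instability. Cutting 12 residues earlier strengthens it, but weakens frog Wnt11b. Whether WNT8A is similarly sensitive needs testing. If it is, a straight copy could make you underestimate the pathway's contribution.

Since the best endpoint may not carry over, build several together: the aligned one, one about 12 residues earlier, and affordable neighbours, all without extra tails. Inject equal doses into siblings, alongside full-length WNT8A and your frog inhibitor. Use your antibody and a loading control to compare each truncation with full length. Score the direction of the phenotype too. Wnt8 inhibition should enlarge anterior structures, whereas active Wnt8 mRNA injected ventrally induces a second axis. Choose a truncation that accumulates well and resembles the inhibitor.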